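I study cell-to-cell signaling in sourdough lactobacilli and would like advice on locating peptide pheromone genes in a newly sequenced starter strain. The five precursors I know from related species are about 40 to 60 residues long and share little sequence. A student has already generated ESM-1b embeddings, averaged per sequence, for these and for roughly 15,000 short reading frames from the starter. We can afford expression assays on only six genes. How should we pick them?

Begin with Manhattan distance on the embeddings exactly as they were averaged. For each known precursor q and reading frame x, calculate Σ|qᵢ − xᵢ| and rank from lowest to highest. The familiar cosine score is risky for short, divergent peptides, since a genome supplies enough unrelated competitors to displace the true gene for all your queries. Skip unit normalization as well, because it makes Euclidean distance order hits just as cosine does.

This guidance comes from limited work on microcins, with inconsistent results elsewhere, so let your own pheromones settle the metric. Add each known precursor in turn to all 15,000 frames and search with the other four. Compare Manhattan, unnormalized Euclidean and cosine, and keep whichever most reliably puts the added precursor in the top five.

With that metric, plot the 50 closest frames per query. Spend your assays on those that reach the top two for several queries and are set off by a gap, bearing in mind that some will be false. If no metric passes, a blank result cannot tell you that the starter lacks a pheromone.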